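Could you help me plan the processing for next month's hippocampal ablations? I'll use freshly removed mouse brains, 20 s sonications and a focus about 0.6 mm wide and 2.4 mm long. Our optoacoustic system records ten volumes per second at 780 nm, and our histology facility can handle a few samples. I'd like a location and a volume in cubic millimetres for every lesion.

The standard approach is to outline the largest signal increase, but that can miss the core. In this preparation the focal signal goes up and then comes down during sonication, while nearby tissue tends to flatten out, sometimes at a higher level. Not every lab gets the same result, so begin with a check.

1. At a few sites, compare histology with traces from the core, its surroundings and unsonicated tissue. Include a site warmed too gently to be injured, since nobody has settled whether harmless heating can cause a turn. Unsonicated traces should be flat, and only lesioned sites should turn down before switch-off.

2. Acquire 10 s of baseline. Convert each voxel to (S − B)/B, where B is its baseline median. Drop voxels that decrease from the beginning, but keep those that go up first.

3. Average the traces in concentric ellipsoidal shells, four times as long as they are wide to match your focus.

4. Fit A(1 − exp(−t/τ)) to each shell over the 20 s of sonication only, because later cooling lowers the signal too. Begin by flagging R² < 0.95. Flat traces also fit badly, so verify that each flagged trace rose above noise before being interrupted.

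5. If movement spoils the traces, you could try flagging 250 µm shells whose derivative goes below −5% per second during sonication, though evidence for this rule is very slim. Tune either threshold against histology.

6. Put the inner and outer lateral radii of the outermost flagged shell into V = (4/3)πhr³, with h = 2.4/0.6 = 4. Radii in millimetres give your range in cubic millimetres, and the shells' centre gives the location.

Damage reaches into shells that merely plateau, so don't stop at the last obvious downturn. Even the fitted boundary is approximate and often one shell too tight.

If your check shows downturns and lesions agreeing, process the whole series this way. If either appears without the other, measure the lesions histologically.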